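Dear student,

Seeing a mutant lamin neatly lining the nucleus, you might decide that it builds its meshwork properly. Yet many lamins carry a lipid anchor that holds them there even when assembly is poor. Remove the anchor, and the defect can appear.

You could misjudge a mouse just as easily. A neurologically impaired animal may cling to an upturned grid for the full test, probably by staying still and using its hind paws and tail. A thin rod exposes its difficulty. Whenever a test can be passed in two ways, passing says little about either.

That brings me to your plan.

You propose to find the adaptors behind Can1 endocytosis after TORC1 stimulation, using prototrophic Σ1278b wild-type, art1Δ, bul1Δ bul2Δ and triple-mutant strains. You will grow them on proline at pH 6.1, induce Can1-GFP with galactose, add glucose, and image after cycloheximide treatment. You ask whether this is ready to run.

Your deletions correspond to the lamin mutation, and fluorescence inside the cell to fluorescence at the rim. Neither picture shows how the protein got there. Proline is attractive because it keeps TORC1 low, but it happens to be your upturned grid: on it, cycloheximide internalises Can1 even in the triple mutant. You would dismiss adaptors that matter.

The evidence is limited and the mechanism unknown, so I can't offer you an anchor to cut off. I can offer a thin rod. Grow the cells with 10 mM ammonium sulfate as their only nitrogen source, where cycloheximide still raises TORC1 activity. Keep out arginine, which exposes Can1 to Art1, and lysine and histidine, which may. Add 3% glucose for an hour, then 50 µg/mL cycloheximide for three hours. Expect losing Bul1/2 to all but abolish the response, and losing Art1 to change little. Should you need proline, stimulate with ammonium instead, using ypt6Δ strains so that Can1 cannot recycle.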